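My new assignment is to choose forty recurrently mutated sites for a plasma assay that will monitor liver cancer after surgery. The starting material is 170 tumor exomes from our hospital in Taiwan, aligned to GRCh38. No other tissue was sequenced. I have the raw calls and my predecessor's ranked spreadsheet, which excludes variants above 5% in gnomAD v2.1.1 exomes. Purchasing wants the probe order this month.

An inherited variant would show up in plasma whether or not the cancer returned, and ranking by recurrence favors exactly the common polymorphisms that escaped filtering. I cannot trust the spreadsheet just because 5% is an easy frequency to estimate. An old release may have no record of an allele carried by most of our patients. I need to rebuild the ranking.

1. I will normalize the raw calls and attach current East Asian frequencies, storing missing entries separately from zeros. This is my priority, since moving to v4.0 exomes could remove around a quarter more coding and splice variants.

2. I will reject anything over 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Taiwanese panel. The additional sources should bring smaller gains, and a local panel alone could miss half or more of the total.

3. The size of the upgrade effect is poorly established across pipelines, so I will annotate identical calls with both releases and compute 100 × (new removed − old removed) / old removed. I will break the gain down by variant type and by whether the old entry was missing or below threshold.

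4. I will look up highly recurrent survivors and my shortlist in a second local resource, if I can get one.

5. I also need to avoid losing good markers. For variants common only in gnomAD exomes, I will examine quality flags and allele numbers for signs of artifacts. If ancestry-matched normals are available, I will process them identically and compare classifications. Pooling databases can discard real mutations, so promising rejects deserve review.

6. For each candidate, I will divide the number of carriers with allele fractions of 40–60% by the total number of carriers. Anything above one half gets flagged as possibly germline, which may be a large share of my list.

Only matched normal tissue can confirm that these sites are somatic, so I will request some before we buy probes.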